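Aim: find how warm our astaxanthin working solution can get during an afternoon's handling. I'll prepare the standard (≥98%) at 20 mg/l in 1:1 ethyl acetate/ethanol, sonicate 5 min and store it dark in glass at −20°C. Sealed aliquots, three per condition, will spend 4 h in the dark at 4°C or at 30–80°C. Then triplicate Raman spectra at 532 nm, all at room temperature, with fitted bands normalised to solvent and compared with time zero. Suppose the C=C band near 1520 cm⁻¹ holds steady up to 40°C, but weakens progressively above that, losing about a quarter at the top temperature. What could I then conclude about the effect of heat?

The 1520 cm⁻¹ band comes from astaxanthin's conjugated chain and weakens when that chain is broken or isomerised. Could the solvent itself alter it? Ethyl acetate and ethanol may shift the band slightly by solvation, but are mild solvents, and every aliquot, including time zero, shares them. They cannot explain a loss that grows with temperature. Reading everything at room temperature also means the change outlasts the heating.

I could conclude that heating above 40°C progressively degrades or isomerises the pigment, costing about a quarter of the signal in 4 h at 80°C. For an afternoon's handling, I can keep the solution sealed and dark at up to 40°C without detectable change.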